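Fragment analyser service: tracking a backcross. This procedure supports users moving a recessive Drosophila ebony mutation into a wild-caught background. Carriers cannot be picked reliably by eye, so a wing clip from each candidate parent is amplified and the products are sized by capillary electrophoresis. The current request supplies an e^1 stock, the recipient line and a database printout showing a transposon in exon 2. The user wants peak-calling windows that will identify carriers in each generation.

The insertion on that printout has never been verified in the supplied flies. In e^1, amplification across it can produce a wild-type-sized fragment, and finer sizing will not reveal an insertion that the amplicon does not contain.

1. Run dark homozygotes beside the recipient line first, because laboratories report mixed results and stocks may differ. Matching peaks disqualify the assay, since carriers would be discarded as wild type.
2. Recommend e^11 if any loss of function will do. Its deletion of around 500 bp gives a clear size shift.
3. Compare overlapping amplicons and sequence the shortened one, so that both primers can sit outside the deletion.
4. Centre the windows at L and approximately L − 500 bp, where L is the wild-type length. For example, use 780 and about 280 bp.
5. Require two peaks from known heterozygous wing clips, because the smaller fragment can swamp the larger.
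6. Confirm the finished homozygous line by western blot if needed. Ebony protein is undetectable in e^11, whereas its elevated mRNA would mislead.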